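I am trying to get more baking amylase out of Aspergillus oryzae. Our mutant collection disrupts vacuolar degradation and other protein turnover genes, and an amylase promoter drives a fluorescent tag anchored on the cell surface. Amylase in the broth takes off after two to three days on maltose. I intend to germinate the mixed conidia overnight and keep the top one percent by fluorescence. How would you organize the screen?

I would move the sort to when your amylase takes off. Turnover probably matters little before export gets busy, so an overnight gate could select mostly noise. Give the collection and its parent roughly three days on maltose, strip the walls enzymatically in about 1 M sorbitol, filter, and collect protoplasts exceeding the parent's fluorescence. Take triple the number you need. A surface tag can remain detectable after digestion, but that experience comes from Trichoderma, so check yours against untagged protoplasts. Then assay amylase from the regenerated clones, because brightness cannot prove export.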